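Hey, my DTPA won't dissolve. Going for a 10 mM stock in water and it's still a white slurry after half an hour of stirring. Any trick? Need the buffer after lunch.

Add NaOH. You almost certainly have the free acid, which dissolves poorly and makes the water acidic, so more stirring won't help much. It should clear in about 10 to 20 minutes once you add base.

For 100 mL of 10 mM stock:

1. Stir 393 mg of DTPA free acid (393.35 g/mol) in about 80 mL of water. Your existing slurry is fine to use.
2. Add 2 mL of 1 M NaOH, then continue dropwise while watching the pH. Expect to use about 3 mL in total.
3. Aim for pH 7 to 7.5. The pH will drift down as the solid dissolves, so pause between additions. Warming to around 40 °C speeds things up.
4. Once it's clear, let it cool, recheck the pH and make up to 100 mL.

If you're already at final volume, the base only dilutes it by about 3%, which won't matter for mopping up trace metals. If it stays cloudy at a stable pH above 7, check the label and your weighing, then remake it in fresh ultrapure water.

You can also skip the stock and add the solid straight to your buffer if that's near neutral. For 100 µM, use 39 mg per litre, stir until clear and check the pH. Either route will have you ready after lunch.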